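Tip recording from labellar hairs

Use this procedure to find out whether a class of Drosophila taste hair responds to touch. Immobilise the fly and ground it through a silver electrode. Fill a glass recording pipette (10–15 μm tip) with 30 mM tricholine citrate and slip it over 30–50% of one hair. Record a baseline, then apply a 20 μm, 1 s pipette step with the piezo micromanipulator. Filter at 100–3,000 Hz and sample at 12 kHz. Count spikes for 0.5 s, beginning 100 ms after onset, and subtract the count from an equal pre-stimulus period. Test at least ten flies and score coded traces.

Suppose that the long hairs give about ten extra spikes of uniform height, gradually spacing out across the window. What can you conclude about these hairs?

A long labellar hair contains the dendrites of four taste neurons and has one mechanosensory neuron attached at its base. The pipette can pick up spikes from any of them. Tricholine citrate conducts the signal while suppressing the water cell and providing little stimulus to the other taste neurons. Because the solution is the same before and during the step, subtracting the baseline removes any steady chemical response.

The pipette is both electrode and probe, so consider whether its movement could have produced the spikes. A piezo step can cause a voltage deflection and brief ringing, but these occur when the pipette starts or stops moving and ordinarily fade within milliseconds to a few tens of milliseconds. Counting runs from 100 to 600 ms, while the pipette is held still, and ends 400 ms before it returns. The 100 Hz high-pass filter removes any sustained offset or slow drift.

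The pattern also separates the two explanations. Ringing has a nearly fixed period and shrinks in amplitude. These events keep their height while the intervals lengthen, as all-or-none action potentials do when a neuron adapts to a sustained stimulus. Movement artefact therefore does not explain them. Their uniform height points to a single unit, and coded scoring across at least ten flies guards against selective counting or one unusual preparation.

Ten extra spikes in 0.5 s amount to about 20 spikes per second above baseline. Since firing is already slowing and the first 100 ms is excluded, the initial rate was probably higher.

The long hairs are touch-sensitive. A 20 μm deflection evokes an adapting response averaging about 20 spikes per second above baseline, consistent with firing of the hair's single mechanosensory neuron.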